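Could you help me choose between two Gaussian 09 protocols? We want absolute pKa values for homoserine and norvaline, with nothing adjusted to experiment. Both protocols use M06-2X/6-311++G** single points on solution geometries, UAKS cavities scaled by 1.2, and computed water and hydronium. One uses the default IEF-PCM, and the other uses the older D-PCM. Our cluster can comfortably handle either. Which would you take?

You will be subtracting the energies of differently charged species, each enclosed in a cavity, with no calibration afterwards. Electron density doesn't stop at a cavity's surface, and the more loosely it is held, the more lies outside. Solvent models treat that stray portion differently. Because its size changes during the reaction, any error in its treatment can survive the subtraction.

Your zwitterions and anions are the species most affected. The direction of the error can't be deduced from that alone, but with these cavities IEF-PCM tends to overestimate amino acid pKa values, by as much as two units or so, and leakage is probably part of the reason. Both compounds would seem to hold their protons more tightly than they do.

Take D-PCM, provided that you turn on explicit escaped-charge compensation. Expect it to lower the root-mean-square error by half a unit to a unit, apparently by removing upward bias. Without compensation, the advantage disappears.

Keep your geometries and thermal corrections, and run the single points with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. Put `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the additional PCM section. Don't spend spare cluster time on a larger basis, which usually makes these predictions worse. Treat water and hydronium identically, and confirm that each output shows the compensation along with the cavitation, dispersion and repulsion terms.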